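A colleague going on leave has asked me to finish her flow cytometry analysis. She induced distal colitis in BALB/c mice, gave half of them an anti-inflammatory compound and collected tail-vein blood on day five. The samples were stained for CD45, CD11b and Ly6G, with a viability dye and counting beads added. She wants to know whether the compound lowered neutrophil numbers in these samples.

The main job is to gate live, single, CD45-positive cells and count the CD11b-positive, Ly6G-high population consistently across every tube. I can take those events as neutrophils. I would be wary of Ly6G in tissue from the distal mouse colon, where absorptive epithelial cells also express it and must be excluded. But she sampled blood, so those cells are not in the preparation, wherever the disease happens to be. Her panel is sufficient.

I will check compensation and look for interruptions in acquisition before fixing the gates. Neutrophils per microlitre then equal neutrophil events divided by bead events, multiplied by the number of beads added, divided by the microlitres of blood stained. Absolute numbers are preferable to percentages, which can move merely because lymphocyte numbers change.

With one value for each animal, I will compare treated and untreated groups and send her the difference with its confidence interval. I will label the result as circulating neutrophils, since that is what she collected.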